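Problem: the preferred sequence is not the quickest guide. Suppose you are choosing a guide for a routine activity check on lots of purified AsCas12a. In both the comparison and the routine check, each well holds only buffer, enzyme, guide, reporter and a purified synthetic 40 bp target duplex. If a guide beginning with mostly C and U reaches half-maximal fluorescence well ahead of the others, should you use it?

Take the guide with the shortest half-time in your buffer comparison. Such rankings mislead when the final reaction contains background DNA, because random DNA slows some AsCas12a guides severalfold more than others, generally those with pyrimidine-rich seeds. Your wells contain no nucleic acid beyond guide, target and reporter, so there is no background to distract the enzyme or interfere with guide loading. The comparison already matches the conditions of use, and the guide's opening bases are no reason to reject it. Use the quick C- and U-rich guide for the lot checks.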